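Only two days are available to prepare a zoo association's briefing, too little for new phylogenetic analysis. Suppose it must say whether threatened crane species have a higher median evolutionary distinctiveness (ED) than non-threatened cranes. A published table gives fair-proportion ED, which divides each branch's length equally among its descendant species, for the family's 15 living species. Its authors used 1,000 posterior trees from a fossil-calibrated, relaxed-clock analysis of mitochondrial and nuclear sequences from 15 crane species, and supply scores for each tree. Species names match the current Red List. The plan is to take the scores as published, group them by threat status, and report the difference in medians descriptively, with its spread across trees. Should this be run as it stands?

Each score starts as branch lengths in a dated tree, gets shared among descendants, is attached to a name and a threat category, and ends up in a median. I need to see whether anything along that route distorts the comparison.

The branch lengths come from a fossil-calibrated relaxed clock, so they represent time, and variation in substitution rate is modelled. An error in the overall timescale would stretch the difference without changing its sign. Uncertain relationships and relative node ages could reorder species, but the 1,000 sets of scores carry that uncertainty, conditional on the authors' model.

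Next comes the sharing. A missing living species would leave its share with its relatives and inflate their scores. But the analysis has 15 cranes and the table covers all 15 living species, so none is missing or needs placing by taxonomy alone.

What about the branches below the crane ancestor? A family tree omits them, so these scores could be lower than those from a tree of all birds. However, cranes form a clade, and each deeper branch gives every crane exactly the same share. Both medians would rise by one constant, which cancels on subtraction. The same holds if outgroups were retained. This would matter for a ratio, but I am reporting a difference.

At the join to threat status, a synonym or split could drop or misassign a species. The names match the current Red List, which disposes of that. ED also contains no extinction-risk term, unlike an EDGE score, so grouping by threat is not circular.

Finally, the groups are small, and close relatives have similar scores. That would complicate a claim that distinctiveness predicts extinction risk. Here I am describing every living crane, so there is no sampling of species and no independence assumption to violate. The difference calculated within each tree gives a spread reflecting phylogenetic uncertainty, and if that spread straddles zero, the briefing still has a reportable answer.

Nothing here calls for new analysis, and the work fits easily into two days. I would run it as it stands.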